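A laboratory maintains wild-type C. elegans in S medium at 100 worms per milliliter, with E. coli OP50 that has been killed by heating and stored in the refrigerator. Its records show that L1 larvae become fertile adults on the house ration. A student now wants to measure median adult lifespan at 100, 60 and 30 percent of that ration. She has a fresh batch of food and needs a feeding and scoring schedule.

A worm contributes an adult lifespan only if it matures, so begin with that requirement. As a simple model, let C be the house food concentration, q the usable amount of the limiting nutrient per cell, and T the supply needed to avoid dauer arrest. At a fraction f of the ration, larvae mature when fqC ≥ T.

Define the margin as M = qC/T. The condition becomes f ≥ 1/M. The records establish only that M is at least 1, but the 60 percent group needs about 1.7 and the 30 percent group about 3.3.

With live food, M can be a few tens. Heating probably lowers q and can bring M below 2, so diluting from L1 could arrest both groups. That value is poorly documented and the nutrient is unknown, so she must either bypass the threshold or measure it.

1. Since q and T may vary, she fixes heating temperature, duration, storage and worm density.
2. Since adults cannot enter dauer, her best option is to rear everyone at 100 percent, wash the young adults and then distribute them among rations.
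3. If treatment must include larvae, she brackets M with this batch at 200, 100, 75, 60, 50, 30 and 25 percent. Matched live cultures reveal the contribution of heating.
4. She logs the share reaching adulthood daily for about seven days, checking thin, dark, non-pumping larvae for survival in 1 percent SDS.
5. She retains only rations giving nearly complete maturation, because partial maturation selects the cohort. Otherwise she increases f, increases C or restricts adults alone.
6. She then sets the schedule, confirms adulthood in each group before scoring, and tests each later batch afresh.

The margin identifies which rations yield adults. It does not predict which will make them live longest.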